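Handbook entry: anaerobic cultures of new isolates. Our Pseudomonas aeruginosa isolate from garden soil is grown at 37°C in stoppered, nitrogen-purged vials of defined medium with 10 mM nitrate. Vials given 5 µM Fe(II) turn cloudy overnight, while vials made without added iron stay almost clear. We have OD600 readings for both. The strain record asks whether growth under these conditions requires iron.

Omitting iron causes trouble when the aim is to measure starvation transcripts during nitrate respiration, because cells can stall while barely inducing PrrF or pvdS. That work calls for adding the Fe(II)-binding protein calprotectin to replete medium. This record asks only about growth, so omission is the right test.

1. Use acid-washed vials, because residual iron can support growth and hide a requirement.
2. Split one batch of medium and add 5 µM Fe(II) to half, so that iron is the only difference.
3. Inoculate washed cells at OD600 0.05, so that both arms start equally with little carried-over iron.
4. Keep the vials purged and stoppered, because oxygen would offer another way to respire.
5. Follow OD600 in independent cultures, to distinguish a lasting defect from a lag.
6. Add iron back to a stalled vial and look for recovery. Laboratories report mixed results with anaerobic iron depletion, so check your own isolate.
7. If growth depends on the addition, record that it requires iron. Make no claim about gene expression, which these readings do not measure.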